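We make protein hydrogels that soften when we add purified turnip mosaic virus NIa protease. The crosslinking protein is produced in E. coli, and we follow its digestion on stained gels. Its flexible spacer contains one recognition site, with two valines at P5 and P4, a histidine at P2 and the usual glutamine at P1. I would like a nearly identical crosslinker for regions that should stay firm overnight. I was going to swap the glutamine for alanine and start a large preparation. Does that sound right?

Make a second mutant, with alanine at both P2 and P1, before scaling up. The single swap may leave your spacer cleavable. This protease strongly favors valine at P4 and a small residue at P1′, immediately after the cut, and it sometimes tolerates an unusual P1. If it binds one residue earlier, your spare valine becomes P4, histidine becomes P1 and the new alanine becomes P1′. Even slow cutting there could soften a gel overnight.

Start on paper with the altered spacer from P8 through P3′. Try placing the cut one and two residues to either side. Mark each placement that gives valine at P4 and alanine, glycine, serine or threonine at P1′. Be more wary if it also gives asparagine at P6 or a basic P2.

Next, repeat the exercise for the double mutant to see whether the extra alanine opens another register. The upstream valine and alanine pairing will remain, but the histidine that would have been its P1 will be gone.

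Then prepare small batches of the original and both mutants, with a different tag on each end. Incubate each with active and inactive protease at your working dose for the full overnight period. Blot for both tags, using separately expressed halves as markers.

Choose the crosslinker that gives no fragments. Plenty of intact protein can remain during partial digestion, so that band alone tells you little. Products of the usual size also do not show that the original bond was cut, because only terminal sequencing or mass spectrometry will resolve a one-residue difference.

The evidence for this escape and its remedy is slim and comes from expression in leaves, and the shifted cut is only the likely explanation. Let the pilot digest determine what you produce in bulk.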